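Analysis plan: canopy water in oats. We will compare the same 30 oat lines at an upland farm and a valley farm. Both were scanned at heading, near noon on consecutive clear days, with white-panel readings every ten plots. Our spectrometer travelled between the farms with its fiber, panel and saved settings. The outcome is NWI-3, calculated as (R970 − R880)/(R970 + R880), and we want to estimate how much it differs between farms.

One spectrometer, in one configuration, took every reading within two days. Had each farm used a unit with different mirrors or a different grating, the index could be offset despite white referencing, and we would need simultaneous readings of shared plots to align the scales. Here the optics are identical, so no such correction is needed.

After routine dark and panel checks, we will calculate NWI-3 per plot, fit farm and line effects, and report the farm difference with its confidence interval. The more negative mean indicates more canopy water.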